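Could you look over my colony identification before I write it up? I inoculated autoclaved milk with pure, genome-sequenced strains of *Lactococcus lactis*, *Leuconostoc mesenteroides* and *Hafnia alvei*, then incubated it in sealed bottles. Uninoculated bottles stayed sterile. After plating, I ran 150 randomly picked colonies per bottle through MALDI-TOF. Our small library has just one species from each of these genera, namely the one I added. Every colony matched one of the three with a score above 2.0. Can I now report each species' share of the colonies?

Yes, you can use the names as they stand.

A small library causes trouble when a sample might contain an unlisted sister species. That organism can share enough peaks with a listed relative to score above 2.0, even while more distant species fail. With unknown colonies from raw milk, I would stop at the genus until you had sequence evidence.

You, however, put three known strains into sterile milk. They belong to different genera, each has an entry, and there is no sister species in the bottle to be mistaken for any of them.

Assign each colony to its top match. For every bottle, divide each species' count by 150, then summarise those proportions across replicate bottles. Describe them as shares of the colonies recovered on your medium. You do not need to sequence the colonies.

Laboratories report mixed results on how well small libraries discriminate, so check yours in the ordinary way, by confirming that control spots of the three stock cultures receive the right names.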